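A short-lived protein called cFLIP keeps a HeLa cell alive while RNA sensors in its internal vesicles sound the alarm. Stop protein synthesis, and cFLIP runs out, so that the same alarm now kills. Had you tested those sensors only in untroubled cells, you would have thought them nearly harmless.

Now consider wheat mildew. It can carry a protein that damps the plant's defensive cell death. Put that protein with the immune receptor alone and you see nothing, because the fungal trigger that starts the response is missing. Both experiments strip away the setting in which the effect shows.

Try a prediction with that in mind.

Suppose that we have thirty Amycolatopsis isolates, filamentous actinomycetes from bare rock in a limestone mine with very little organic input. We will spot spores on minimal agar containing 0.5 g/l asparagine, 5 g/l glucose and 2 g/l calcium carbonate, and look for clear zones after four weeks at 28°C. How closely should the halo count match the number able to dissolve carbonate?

We have changed the setting again, this time from famine to plenty, and whatever an organism does only in famine will escape us. Carbon shortage stands where the stalled synthesis or fungal trigger stood. I would suspect that our count will be too low, and that we will write off capable strains.

The analogies supply no mechanism, though. What we know comes from cave Streptomyces, where glucose on minimal agar can hide most dissolvers. That effect is unexplained, and on dilute nutrient agar glucose actually encourages clearing. Our genus needs its own check.

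Whereas those other experiments needed something added, ours needs something withheld. Make the primary plate minimal agar with 2 g/l carbonate and no added sugar, and keep the 5 g/l glucose plate as its partner. Incubate both beside uninoculated controls, and score growth apart from clearing. If the suspicion is right, more strains should clear only without glucose than only with it.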